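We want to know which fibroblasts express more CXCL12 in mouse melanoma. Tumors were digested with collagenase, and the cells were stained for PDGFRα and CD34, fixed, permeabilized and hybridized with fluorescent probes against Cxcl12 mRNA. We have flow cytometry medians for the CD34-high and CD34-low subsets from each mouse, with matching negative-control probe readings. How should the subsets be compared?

Begin with what generates the fluorescence. An antibody applied after permeabilization detects internal plus surface-bound chemokine, so cells that capture CXCL12 can resemble producers. These probes detect mRNA, however, and captured protein contributes nothing. Therefore:

Measured signal = background + transcript signal.

The usual analysis follows directly. Subtract each subset's negative-control median from its Cxcl12 median, then compare the subsets, pairing the values by mouse. The subset with consistently higher corrected signal expresses more Cxcl12 transcript per cell, and you can report it that way.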